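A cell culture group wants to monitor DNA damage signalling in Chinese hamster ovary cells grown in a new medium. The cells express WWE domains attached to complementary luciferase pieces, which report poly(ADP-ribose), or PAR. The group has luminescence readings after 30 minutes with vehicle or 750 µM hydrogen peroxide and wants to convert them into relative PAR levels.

Photons arise when PAR reunites luciferase pieces, so approximately, light = assembled enzyme × output per enzyme. Dividing treated by vehicle means gives F = A × Q, the changes in those two factors.

A matched nonbinding R163A mutant has A ≈ 1, so its ratio reveals Q. Thus F reflects PAR when the mutant stays flat.

Expect F to climb across 12.5–50 µM peroxide, whereas hundreds of micromolar suppress light and conceal PAR. These boundaries are unverified here, so repeat with both lines, doubling from about 3 to 200 µM, and work where F rises and Q ≈ 1.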